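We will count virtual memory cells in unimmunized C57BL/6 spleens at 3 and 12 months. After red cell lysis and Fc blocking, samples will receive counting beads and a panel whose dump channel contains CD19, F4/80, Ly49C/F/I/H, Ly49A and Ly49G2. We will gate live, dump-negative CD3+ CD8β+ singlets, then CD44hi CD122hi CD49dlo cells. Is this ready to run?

Naming cells by a marker rule goes wrong when another population also passes it. The nerve marker PGP9.5, for example, mostly reports muscle in homogenized heart.

The candidates here are Ly49+ regulatory CD8 cells, whose middle-age peak can exaggerate virtual memory gains. Laboratories disagree about that overlap, so check it whenever a panel lets them through. This dump channel, however, already removes Ly49+ cells before the final gate. Run the protocol as drafted.

1. Stain both ages with the listed panel.
2. Apply the gates in the stated order.
3. Report virtual memory frequency and cells per spleen.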